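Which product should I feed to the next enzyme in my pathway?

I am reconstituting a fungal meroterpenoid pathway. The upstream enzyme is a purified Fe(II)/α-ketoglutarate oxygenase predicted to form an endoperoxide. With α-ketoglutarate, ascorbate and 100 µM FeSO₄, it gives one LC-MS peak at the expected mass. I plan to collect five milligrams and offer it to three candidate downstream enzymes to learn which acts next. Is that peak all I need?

Best answer: First remake it with no added iron, relying on the metal that copurifies with enzyme prepared without chelators. Free Fe(II), kept reduced by ascorbate, can rearrange an endoperoxide into an isomer of identical mass, so you could be offering all three candidates the wrong substrate.

Run your present recipe alongside and compare retention times, since direct evidence for this artifact is limited. If iron replaces one peak with another of equal mass, collect the product made without the supplement. If the products match, your recipe is fine.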